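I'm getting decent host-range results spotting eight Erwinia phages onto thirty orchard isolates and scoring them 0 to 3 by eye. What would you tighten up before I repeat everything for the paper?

The main thing I'd add is a dilution series, because concentrated lysate can clear a lawn without the phage reproducing. Adjust all eight stocks to about 10⁸ PFU/ml, repeat the screen, then spot 5 to 10 µl of tenfold dilutions for every positive pair. Report efficiency of plating against the propagation host tested that day.

Zones without plaques can still hide replication, so list those pairs as undetermined or test them in broth at 0.1 phage per cell. Titre on the propagation host at 0 and 24 hours, looking for a reproducible rise over a cell-free control.

Use three independent cultures, with a buffer spot on each plate, and fix the culture density, agar, temperature and reading time. Keep the medium low in sugar, since sucrose in particular makes Erwinia amylovora mucoid and can change susceptibility.

Your 0 to 3 scale is fine for the overview if you define each grade with a photograph and score coded plates. Record haloes separately, as they suggest depolymerase activity.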